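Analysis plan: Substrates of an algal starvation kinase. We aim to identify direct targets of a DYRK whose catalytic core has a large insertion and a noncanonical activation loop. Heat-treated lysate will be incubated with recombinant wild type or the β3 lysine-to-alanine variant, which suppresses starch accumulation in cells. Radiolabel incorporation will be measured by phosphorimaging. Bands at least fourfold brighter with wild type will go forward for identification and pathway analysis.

The comparator will be qualified before screening. A divergent DYRK lacking this lysine may remain half active, capping contrast near twofold, so real targets would miss our threshold. That possibility rests on sparse evidence, but suppressed starch accumulation cannot exclude it.

We will therefore test lysine, catalytic-aspartate and several activation-loop variants on a generic substrate, using matched enzyme amounts, replicates and linear conditions. Each will be scored against a mock purification as 100 × (variant − mock) / (wild type − mock). Band selection will use a stable variant scoring near background, whatever its cellular phenotype.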